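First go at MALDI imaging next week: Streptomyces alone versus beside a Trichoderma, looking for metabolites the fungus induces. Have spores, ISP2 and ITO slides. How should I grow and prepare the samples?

I'd grow them on thin ISP2 in ordinary dishes, then transfer the agar to the slides and dry it down. Start cultures now, with spares for practice, because flaking is the usual failure.

1. Pour 10 ml per 90 mm dish, giving about 1.5 mm depth.
2. Spot 1 to 2 µl of Streptomyces spores and grow for two or three days at 28 °C. Add Trichoderma 10 to 15 mm away, as it spreads quickly.
3. Prepare triplicates of the pair, each organism alone and blank agar. The fungus alone helps you assign who makes what.
4. Sample just before and at contact, usually one to two days later. Lay excised agar on the conductive face without bubbles, with controls alongside, and photograph it.
5. Cover evenly with 1:1 DHB and CHCA through a 53 µm sieve.
6. Dry at 37 °C for about four to six hours, remove loose powder in a hood and store in a desiccator. Reject lifting samples, which can damage the source.
7. Spot calibrant and start in positive mode, at m/z 100 to 2,500 and 200 to 400 µm spacing.

Spraying matrix onto dried agar is better for finer resolution, so ask what your facility prefers and whether it accepts sporulating samples. Freeze matching agar for LC-MS/MS, since imaging alone won't identify your hits.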